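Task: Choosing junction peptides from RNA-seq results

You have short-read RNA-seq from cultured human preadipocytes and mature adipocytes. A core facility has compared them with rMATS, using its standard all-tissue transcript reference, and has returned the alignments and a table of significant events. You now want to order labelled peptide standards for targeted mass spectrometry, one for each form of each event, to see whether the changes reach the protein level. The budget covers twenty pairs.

Likely trouble: Ordering from the top of the table may buy standards for forms your cells never transcribe. A missing peptide could then be misread as translational control.

Cause: rMATS makes event templates from the reference. Unexpressed isoforms create additional comparisons and can make the significant list much longer without any new reads. Some additions are real, while others contain an absent path, which probably borrows reads from expressed transcripts. Tightening P will not clear them all, because the test concerns count changes only.

Procedure:

1. Prepare a second annotation containing isoforms supported in either cell state. Avoid severe trimming, which sacrifices real events.
2. Run rMATS with it on the facility's alignments. Realigning now would mix mapping effects into the comparison.
3. Match events by coordinates, allowing the two paths to exchange labels. Flag calls that appear only with the all-tissue reference.
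4. Verify both paths of each candidate, flagged or not. This step matters most. Each whole path should fit a transcript known to be present from long reads or independent evidence in these cells.
5. Where that evidence is lacking, count split reads at every defining junction. A cassette exon needs its skipping junction and both inclusion junctions. Do not use the summed inclusion count, which can be high when one junction has no reads. Pool the two cell states so that complete switches are retained.
6. For each annotation, divide unsupported significant calls by all significant calls. Repeat with different minimum read counts and report the results.
7. Choose peptides from supported events, including flagged ones that passed, and confirm both forms by RT-PCR before ordering.

Limits: The evidence comes from a few synthetic genes, and these steps are not a validated filter, so rely on your own unsupported fraction. EventPointer BAM, which works mainly from alignments, offers a useful second opinion, but de novo detection alone does not make a tool safe.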